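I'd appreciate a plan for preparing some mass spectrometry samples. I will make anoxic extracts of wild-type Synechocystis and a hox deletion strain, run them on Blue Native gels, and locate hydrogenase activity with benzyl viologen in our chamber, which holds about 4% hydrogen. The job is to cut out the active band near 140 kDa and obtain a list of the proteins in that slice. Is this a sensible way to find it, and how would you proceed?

An activity band develops where hydrogenase in the gel oxidizes hydrogen and reduces the viologen, leaving color at the enzyme's position. With benzyl viologen under chamber gas, anoxic Synechocystis extracts give prominent bands near 165 and 140 kDa. Another major form, near 210 kDa, is missed under those conditions and shows under pure hydrogen. That matters when someone is cataloguing complexes or claiming that one is absent. Your target is the 140 kDa band, which stains in the chamber, so your plan is suitable.

1. Prepare both extracts anoxically and keep them that way through loading. Measure their protein concentrations so that you can load equal amounts.

2. Run the anoxic Blue Native gel with 1 mM DTT. Include size markers, and leave an empty lane between the strains to limit carryover. Several wild-type lanes will give you spare material.

3. Place the gel in a clean tray of anoxic staining buffer containing 1 mM benzyl viologen, and leave it in the chamber atmosphere until the bands near 165 and 140 kDa are clearly distinguishable.

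4. Compare the strains. A band present in wild type and missing from the deletion is real Hox activity. Photograph the gel before taking it out, since reduced viologen loses its color in air.

5. While the color is visible, cut tightly around the lower of those two bands with a clean blade. Wear clean gloves to limit keratin contamination.

6. Use a fresh blade to take the same position from the deletion lane. A slice from crude extract contains unrelated proteins that migrate together, and this control helps you recognize them.

7. Put the slices in separate labeled tubes and store them as your facility requests.

Go ahead with the chamber stain, and submit the wild-type and deletion slices together.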